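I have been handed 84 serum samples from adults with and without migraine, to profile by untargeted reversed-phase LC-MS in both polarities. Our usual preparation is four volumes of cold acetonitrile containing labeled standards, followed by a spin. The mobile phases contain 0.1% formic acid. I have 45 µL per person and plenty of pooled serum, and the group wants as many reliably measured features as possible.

Adding solvent straight away would clear the protein, but I could get weaker, noisier peaks. The likely, unproven reason is that hydrophobic metabolites sink with their carrier proteins. My standards could miss that, having never equilibrated with those proteins.

So I will bring the serum itself to 1% formic acid first. Less falls short, and neither the mobile phase nor acid in the finished extract recovers the signal.

Acid volume is sample volume divided by (stock percentage − 1), so 45 µL needs 5 µL of 10% aqueous stock. I will vortex for 30 seconds, hold briefly and equally on ice, add 200 µL of cold acetonitrile, vortex again, chill for 30 minutes and spin at 16,000 × g for 15 minutes at 4 °C. Blanks and pools get the same.

I expect stronger signals in both polarities and better precision mainly in positive mode. The evidence is from one laboratory, so I will first extract five pool replicates each way. If intensity and precision improve and our priority analytes survive, every sample gets acid.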